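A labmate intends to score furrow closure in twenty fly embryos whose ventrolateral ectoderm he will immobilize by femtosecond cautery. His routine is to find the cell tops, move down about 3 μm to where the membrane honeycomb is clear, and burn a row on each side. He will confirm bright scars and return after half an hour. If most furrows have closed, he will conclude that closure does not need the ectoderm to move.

The 3 μm step is the main thing to change. In these embryos, anchors made 2–5 μm down withstand the pull for a time and then detach, after which more normal movement returns. His closed furrows could therefore have formed with the ectoderm free. Anchors made where the epithelium adjoins the vitelline membrane can persist through invagination. Although the support is accumulated lab experience instead of a head-to-head trial, he should aim there.

His checks also leave a gap. A bright scar shows that the laser hit, but says nothing about the next half hour. Even a scar that remains stationary is insufficient, because ectoderm can tear away beside it.

He should drop the downward step, focus as close to the vitelline membrane as possible, and keep correcting the focus as each row rounds the egg. He should replace the return visit with images every 15–20 s and read kymographs of both rows. Closure should then be scored in embryos held throughout, with detached or torn ones tallied on their own.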